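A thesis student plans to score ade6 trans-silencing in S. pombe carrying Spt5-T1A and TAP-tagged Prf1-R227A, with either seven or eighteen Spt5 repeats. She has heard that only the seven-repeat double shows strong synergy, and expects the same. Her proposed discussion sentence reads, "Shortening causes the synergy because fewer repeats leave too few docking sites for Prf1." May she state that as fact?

Question 1. Which part of her sentence is established?

Answer. Shortening does cause the difference. The seven-repeat double silences in about three quarters of colonies, while the eighteen-repeat double resembles the singles. How length acts is unknown, so lost docking sites can appear only as a hypothesis.

Question 2. Can she at least say that the synergy requires blocked phosphorylation?

Answer. No. It may need all three changes, or only shortening and R227A. She should combine R227A with seven unsubstituted repeats to find out. The normal appearance of the short array alone doesn't answer this, because its effect emerges in combination.

Question 3. What should her pathway conclusion rest on?

Answer. She should compare wild type, both singles and the double at eighteen repeats, including tagged wild-type Prf1 with each array allele because the tag can mimic R227A. Epistasis there, read with binding evidence and a second phenotype, supports a shared pathway. She should treat the short double as a triple mutant and write, "The strong synergy depends on shortening the array, by an unknown mechanism."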